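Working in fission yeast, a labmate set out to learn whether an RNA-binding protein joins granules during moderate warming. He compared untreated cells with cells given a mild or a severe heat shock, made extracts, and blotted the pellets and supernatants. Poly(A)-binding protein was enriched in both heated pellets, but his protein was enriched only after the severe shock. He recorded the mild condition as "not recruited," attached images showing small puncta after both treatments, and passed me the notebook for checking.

The entry should read "not retained in the native pellet." Associations made under gentle stress can come apart during extraction, while those made under severe stress hold. Poly(A)-binding protein can sediment even when other proteins have been released, so it cannot vouch for his.

The missing experiment is to crosslink the cells before breaking them. Immediately after treatment, he should put half of each culture, untreated cells included, in 1% formaldehyde on ice for an hour, then add glycine to 0.1 M and wash. He should fractionate these beside the unfixed halves and heat the fractions in sample buffer at 95°C for 20 minutes.

If mild heat raises the pellet-to-supernatant ratio over the matching untreated control only in fixed cells, the protein is probably recruited but loosely held. The recipe comes from limited work in budding yeast, so he must check it in his species. A soluble enzyme such as pyruvate kinase should stay out of the pellet. If it does not, he should reduce fixation and check cell breakage.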